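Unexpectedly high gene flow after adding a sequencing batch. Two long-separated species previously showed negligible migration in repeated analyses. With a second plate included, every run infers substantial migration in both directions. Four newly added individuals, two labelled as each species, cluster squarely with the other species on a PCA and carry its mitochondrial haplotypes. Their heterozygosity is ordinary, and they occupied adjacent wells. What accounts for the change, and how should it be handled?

The four individuals were almost certainly swapped or mislabelled. Recent hybrids would be intermediate on the PCA and unusually heterozygous, whereas these match the other species in both genomes, and adjacent wells suggest a single handling error. The model can only explain a pure individual under the wrong label as recent migration, and the reciprocal swap makes it bidirectional.

The quickest check is to rerun with the same settings, dropping those four but keeping the rest of the second plate. Migration should return to negligible levels.

To locate the error, compare the collection records, extraction log, plate map and barcode sheet, looking for a reversed strip of tubes or transposed rows. If the records do not settle it, re-extract from the original tissue and type a diagnostic marker, checking vouchers where available. Relabel only with this independent confirmation. Otherwise exclude the four, and report the decision either way. Then repeat any filtering or summary statistics that used the species labels.

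If migration persists, examine the remaining samples for cross-contamination, which shows as skewed allele balance and excess heterozygosity, and confirm that both plates were called and filtered together. It is worth auditing the whole plate regardless, because swaps within a species would not show on this PCA. A blank and a known replicate in asymmetric positions will help catch errors on future plates.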